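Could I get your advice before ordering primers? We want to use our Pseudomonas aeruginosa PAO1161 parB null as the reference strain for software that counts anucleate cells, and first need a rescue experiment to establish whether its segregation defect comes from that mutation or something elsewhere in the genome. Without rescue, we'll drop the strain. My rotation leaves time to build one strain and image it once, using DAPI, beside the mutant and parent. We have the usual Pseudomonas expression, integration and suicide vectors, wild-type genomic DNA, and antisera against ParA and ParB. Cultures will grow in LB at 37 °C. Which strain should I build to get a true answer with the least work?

With one imaging session and a strain to be discarded if rescue fails, the construct must not be able to cause a segregation defect itself. An expression plasmid is quickest to build, but it brings extra gene copies, a foreign promoter and antibiotic selection. ParB spreads along DNA around parS sites and works in balance with ParA, so an excess can disturb growth and partitioning. Even uninduced expression might miss the right range, leaving anucleate cells that you would wrongly blame on another mutation.

A single integrated copy removes plasmid loss and the need for selection, but you would still have to choose expression signals for a gene normally transcribed with parA inside a larger operon. It would also leave behind any effect of the original lesion on that transcript. Your antisera could reveal abnormal protein levels, but you would have no time to rebuild.

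Repairing the native locus restores dosage and context together while keeping the rest of the mutant genome. It cannot separate loss of ParB from a local effect of the lesion, but you are asking whether the cause is that mutation or something elsewhere, which repair tests directly. The cost is a second crossover and some colony screening. The vector backbone and counterselection are gone before imaging, and a new suppressor arising during those few passages is unlikely. LB and DAPI are shared by all three strains, so neither should imitate rescue in matched exponential cultures.

Restore wild-type parB at its native locus in the null, using your suicide vector. Order primers to amplify parB with about 700 bp of each flank from genomic DNA, and confirm the clean replacement by sequencing a product from outside primers. Image it beside mutant and parent, keeping the null if anucleate frequency returns to the parental level. I am confident this is your most dependable single build.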